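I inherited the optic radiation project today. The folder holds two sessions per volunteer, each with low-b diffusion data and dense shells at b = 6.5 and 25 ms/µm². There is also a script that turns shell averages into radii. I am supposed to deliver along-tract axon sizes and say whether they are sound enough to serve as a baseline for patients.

One axonal compartment must give the same radius through its spherical mean and its spherical variance (SV). My sessions could match while those two disagree. I'll therefore take SV, the normalized order-two harmonic norm, and feed the script b^(3/2)·SV/(2bD∥ − 3) in place of √b·mean, fitting parallel diffusivity D∥ from the low shells. If coherent, well-averaged segments show an offset that no reasonable D∥ removes, I'll label both radii effective. I can't simply trust SV, either. Somas vanish from it, yet glial processes can push both up, ordinarily the mean's radius more.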